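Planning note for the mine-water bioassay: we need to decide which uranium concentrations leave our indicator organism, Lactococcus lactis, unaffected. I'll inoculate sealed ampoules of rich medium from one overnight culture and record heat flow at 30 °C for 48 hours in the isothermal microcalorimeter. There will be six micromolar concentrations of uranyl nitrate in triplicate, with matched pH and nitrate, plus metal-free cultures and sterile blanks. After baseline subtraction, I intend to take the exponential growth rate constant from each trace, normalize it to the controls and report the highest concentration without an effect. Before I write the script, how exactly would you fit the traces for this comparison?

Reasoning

Heat flow tracks growth only while heat output per cell stays roughly constant. Chemical heat and mixing artefacts could imitate early metabolism, but blanks and exclusion of the equilibration period should handle them. Acidity and nitrate are matched. Phosphate and organic ligands will bind uranyl, so the threshold applies to nominal concentrations in this medium, although the comparison remains valid.

The more serious issue is whether each trace has a single rate constant. In a sealed ampoule of rich medium, L. lactis exhausts the dissolved oxygen, uses up preferred nutrients and acidifies its surroundings. The rising signal can therefore contain successive, roughly exponential phases. Uranium need not affect them equally, because its uptake and speciation can change with metabolism and pH. An early window could then look normal despite later inhibition, while one fit across a bend could dilute an effect or turn a mere delay into an apparent rate change.

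The script should therefore plot the logarithm of corrected heat flow against time, from where it clearly exceeds blank noise until it rolls over towards the main peak. Fit each ampoule with one straight line and with two joined lines having a free breakpoint, keeping the second segment if the bend recurs across replicates. Match phases between ampoules by cumulative heat, since fixed clock windows confuse delay with slowing. Normalize each slope to the corresponding control phase, and retain the breakpoint heat and peak heat flow as outcomes. Take uncertainty from replicate ampoules, because neighbouring time points are not independent.

A single constant carries a real, though unproven, risk of overstating the harmless concentration. Fit the phases separately, and report the highest concentration at which it and all lower doses keep the confidence intervals for every outcome within a preset margin of the controls.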